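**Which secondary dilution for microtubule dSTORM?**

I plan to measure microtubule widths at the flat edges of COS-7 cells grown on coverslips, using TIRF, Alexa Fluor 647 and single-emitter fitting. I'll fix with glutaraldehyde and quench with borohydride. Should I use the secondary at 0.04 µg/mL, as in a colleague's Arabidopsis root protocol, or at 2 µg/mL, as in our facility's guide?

**Best answer**

Glutaraldehyde fluorescence is the common concern, and your quench deals with it.

Your choice turns on how much label a single-molecule image can tolerate. Dye becomes a liability when much of it is excited out of focus, or packed so tightly that blinks overlap. Whole roots have dense bundles and walls that restrict TIRF, so ordinary doses can ruin reconstruction. Findings there vary by lab, and root workers should check by titrating towards 0.04-0.1 µg/mL while preserving continuity.

Your cell edges are thin, have no wall and lie directly on the glass. TIRF works properly, and there's almost no material behind the filaments to glow. These are the conditions that the standard 1-10 µg/mL range serves, and the root dilution would risk patchy labeling for no benefit. Use 2 µg/mL, wash and postfix, and image as your facility's guide says.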